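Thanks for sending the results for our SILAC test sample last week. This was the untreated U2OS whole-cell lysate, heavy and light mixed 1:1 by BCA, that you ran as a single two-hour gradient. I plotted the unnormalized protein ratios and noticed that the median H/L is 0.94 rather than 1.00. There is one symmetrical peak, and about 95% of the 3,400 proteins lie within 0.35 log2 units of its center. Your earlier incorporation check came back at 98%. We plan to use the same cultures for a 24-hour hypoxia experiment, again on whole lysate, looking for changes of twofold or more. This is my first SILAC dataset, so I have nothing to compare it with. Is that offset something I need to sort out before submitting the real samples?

No, you can go ahead. A median H/L of 0.94 is only about 0.09 log2 units below zero, well within ordinary BCA and pipetting error. The remaining 2% of unlabeled protein in the heavy culture also counts as light, which by itself could bring a perfect mix down to about 0.96.

Median normalization removes the offset. Subtract each sample's median log2 ratio from all its protein log2 ratios, or use the normalized ratios if you are working from MaxQuant output. The spread matters more, and yours is good: 95% of proteins lie within about 1.27-fold of the center, so a twofold change should stand out clearly. Biological replicates will be somewhat noisier than this test.

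For the real experiment, I would prepare at least three independent replicates, or ideally four, with the heavy cells hypoxic in two and the light cells in the other two. Real changes reverse their H/L ratio with the swap, whereas contaminants such as keratin and serum proteins stay light. Keep the same labeling media and dialyzed serum throughout, avoid letting either culture become confluent, and mix 1:1 by BCA as before.

Wash the hypoxic cells in ice-cold PBS and lyse them immediately, inside the chamber if possible, because HIF-1 alpha degrades within minutes of reoxygenation. Save some of each unmixed lysate and confirm the response by blot before submitting. CA9, GLUT1 and NDRG1 are useful markers at 24 hours. HIF-1 alpha itself is usually too scarce to appear in a single run of whole lysate, so don't worry if it is missing from your results.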